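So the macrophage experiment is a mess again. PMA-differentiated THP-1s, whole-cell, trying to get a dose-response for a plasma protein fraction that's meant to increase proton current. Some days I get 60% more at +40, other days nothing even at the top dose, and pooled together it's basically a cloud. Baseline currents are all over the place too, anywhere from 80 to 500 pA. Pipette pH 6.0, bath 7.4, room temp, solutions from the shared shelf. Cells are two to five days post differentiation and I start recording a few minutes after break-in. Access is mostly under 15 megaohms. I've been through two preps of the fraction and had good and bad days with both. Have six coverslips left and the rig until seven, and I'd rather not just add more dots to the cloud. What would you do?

I'd drop the dose-response today and ask whether the top dose beats its own buffer within a cell. My best guess is that the cells start in different states. PMA drives Hv1 into enhanced gating through PKC, so some may have no room left to respond, while drift after break-in can mimic a response in others.

Use one prep, one cell age and one fresh batch of solutions, ideally with 100 mM pH buffer. Check the pH after adding the fraction. Use a calcium-free bath with magnesium and no chelator, and check whether the shelf bottles differ in EGTA or EDTA. Chelators can shift Hv1 activation enough to mask an enhancer, though how much in THP-1s is uncertain. Plasma proteins also bind zinc, and relief from variable trace contamination could explain your good days.

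Pulse every 15 to 20 seconds to about 20 mV above threshold, where a gating shift shows better than at +40. Wait at least five minutes and until the current holds within 10% for two, then apply vehicle, fraction and washout. Normalise each cell to its own baseline, log temperature, and discard it if access changes by over 20%.

Give that four coverslips, and interleave two in the same bath plus 1 mM EGTA at matched pH, comparing baseline thresholds too. A response that survives EGTA argues against zinc removal alone. One that vanishes could be either zinc removal or masked direct action, to be separated later with a zinc-insensitive mutant and a binding assay. A rise with vehicle means drift or flow. If only slowly activating, high-threshold cells respond within the same bath, blame cell state, and give the next batch a fixed PMA exposure followed by three days' rest.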